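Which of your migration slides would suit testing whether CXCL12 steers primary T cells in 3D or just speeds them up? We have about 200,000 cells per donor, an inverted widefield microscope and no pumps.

I'd use a slide with a gel channel between two reservoirs, such as the ibidi µ-Slide Chemotaxis. It needs no pumps and suits an inverted widefield microscope.

Embed cells at about 3 million/mL in 1.5 mg/mL collagen I. Each chamber takes 6 µL, or 18,000 cells, so one donor covers three conditions even allowing for excess mix: no chemokine, CXCL12 on one side and CXCL12 on both. Start at 100 nM and image every 30 seconds for two hours at 37 °C, tracking 40 or more cells per chamber.

Steering gives a higher forward migration index in the gradient than in plain medium, whereas speeding up shows as faster movement in uniform CXCL12 than in plain medium. If the uniform chamber also shows a direction, swap the gradient's side to confirm steering, since subtracting that control could remove a real response to uneven chemokine. Use at least three donors, and rest fresh cells overnight to raise surface CXCR4.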